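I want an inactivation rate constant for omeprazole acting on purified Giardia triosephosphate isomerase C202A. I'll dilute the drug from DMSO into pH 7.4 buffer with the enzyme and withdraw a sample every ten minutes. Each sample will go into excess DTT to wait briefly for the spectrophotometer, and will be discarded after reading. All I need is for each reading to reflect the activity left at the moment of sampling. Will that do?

These curves arise as the drug progressively modifies cysteines, with each quenched sample recording how far the loss has gone. With unacidified omeprazole on this enzyme, DTT stops that loss but brings back neither activity nor free thiols. That would wreck an experiment that depended on getting working enzyme back. Mine only needs the reaction stopped, which excess DTT does, whatever the bond turns out to be. I'll quench as planned, express each reading relative to drug-free enzyme handled the same way, and fit the decay.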